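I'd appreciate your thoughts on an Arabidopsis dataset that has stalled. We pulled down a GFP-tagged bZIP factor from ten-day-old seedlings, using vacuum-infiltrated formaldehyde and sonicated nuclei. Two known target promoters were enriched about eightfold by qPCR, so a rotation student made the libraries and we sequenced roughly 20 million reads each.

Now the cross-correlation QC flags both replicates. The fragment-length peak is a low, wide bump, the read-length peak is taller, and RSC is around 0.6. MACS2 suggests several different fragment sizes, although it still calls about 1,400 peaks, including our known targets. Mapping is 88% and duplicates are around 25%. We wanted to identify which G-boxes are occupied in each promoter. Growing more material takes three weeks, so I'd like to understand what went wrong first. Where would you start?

My best bet is that the libraries contain a broad range of fragment sizes, from uneven shearing or poor size selection. That would flatten the cross-correlation peak and confuse MACS2 while leaving qPCR enrichment intact. Start with Bioanalyzer or TapeStation traces of the libraries and any leftover input, subtracting about 120 bp of adapter from library sizes, and ask the student which library method they used.

These are the causes I'd consider, in order:

- The chromatin was undersheared. The input will extend well beyond 500 bp. Next time, run a sonication time course and aim for 100 to 300 bp after reversing the crosslinks. If it resists shearing, limit fixation to 10 minutes in 1% formaldehyde.
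- Size selection was too loose. The input will look fine, but the libraries will be broad or have several humps. Select library molecules of about 220 to 370 bp. A large extra hump can also be an overamplification artifact, which disappears after one PCR cycle with fresh primers.
- The libraries were made by on-bead Tn5 tagmentation (ChIPmentation). This can favour long inserts and blur the strand offset that cross-correlation and MACS2 measure. Its effect in plants is uncertain, so plot each strand's 5′ ends around strong, isolated G-boxes. Forward ends should fall left and reverse ends right. If they are mixed, shifting reads won't separate them, so make new libraries by adapter ligation, from leftover chromatin if you have any.
- Background is depressing RSC. If the traces look good, remove organellar reads, multimappers, and rDNA and centromeric pileups, then rerun the QC. If fewer than about 1% of reads fall in peaks, the IP needs improving too.

You may not need new plants. Rerun MACS2 against input with --nomodel, --extsize set to the measured insert size, --call-summits and -g 1.19e8. If G-boxes cluster at the summits of peaks shared by both replicates, your target list is probably sound. Then resequence the size-selected libraries paired-end and call peaks with -f BAMPE, which uses real fragment lengths. Keeping only inserts under about 200 bp should sharpen the summits, provided enough unique fragments remain.

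Even good ChIP-seq struggles to separate G-boxes less than about 100 bp apart, so check the spacing in your promoters. Closer pairs need ChIP-nexus, ChIP-exo or promoters with individual boxes mutated. I'd sow backup seed today, with a GFP-only control, so the three weeks pass while you troubleshoot.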